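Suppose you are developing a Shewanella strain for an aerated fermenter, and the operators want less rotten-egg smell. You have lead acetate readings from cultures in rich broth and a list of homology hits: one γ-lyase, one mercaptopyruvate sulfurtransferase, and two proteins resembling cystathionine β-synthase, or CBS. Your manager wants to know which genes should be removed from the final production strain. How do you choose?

The usual approach treats every hit as a source and deletes them all, which risks removing an enzyme that keeps the smell down. What leaves the fermenter is production minus consumption. Apparent CBS homologs are often CysK and CysM, cysteine synthases that capture sulfide using O-acetylserine. Losing CysK can increase release even in rich broth.

So first, and most importantly, sort your hits into producers and consumers by their annotated reactions.

Second, list what each inhibitor could hit on both sides. Aminooxyacetate, or AOAA, is sold as a CBS inhibitor, but it attacks pyridoxal phosphate, which cysteine synthases also need. If the lyase keeps running, predict more H₂S.

Third, grow untreated cultures alongside separate treatments with 50 μM AOAA, 7.5 mM propargylglycine for the lyase, and 3 mM aspartate for the sulfurtransferase route.

Fourth, suspend 2% lead acetate strips above them for about 20 hours and normalize to cell density. Keep your controls pale enough to reveal an increase. Quantify with methylene blue and titrate anything active, remembering that more AOAA may also inhibit the lyase.

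Fifth, compare those effects with single deletions and complemented strains, including the suspected consumers. If both AOAA and loss of cysK raise H₂S, you have evidence of a sink. Restoring the gene should reverse the deletion's effect, and AOAA should add little in the mutant.

Sixth, retest minor candidates with 10 mM cysteine in a strain lacking the main producer, where a small contribution is easier to see.

You need these checks because the AOAA rise is documented in one species, and its action on CysK is inferred. A true sulfide-producing CBS could give a decrease. If oxygen runs out, test sulfite and thiosulfate respiration separately.

Then give your manager the answer: remove the confirmed producers, starting with the largest, and keep the consumers.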